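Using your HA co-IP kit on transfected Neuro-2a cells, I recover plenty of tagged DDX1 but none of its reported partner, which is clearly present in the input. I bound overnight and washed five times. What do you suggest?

My best bet is that the partner is dissociating during the overnight binding and five washes. Good DDX1 recovery shows that the HA capture works, so I would first shorten and soften the procedure.

Use fresh lysate in 50 mM Tris pH 7.5, 100 to 150 mM NaCl and 0.5% NP-40 with protease and phosphatase inhibitors, avoiding RIPA because it disrupts many complexes. Bind 0.5 to 1 mg of protein for one to two hours at 4 °C, then do three quick, cold washes with the detergent reduced to 0.1%. Elute in SDS sample buffer, and include untagged cells because gentler washing raises background.

The next possibility is that the association depends on RNA, which can degrade overnight. Split the lysate, adding RNase inhibitor to one half and about 100 µg/ml RNase A to the other. Recovery only in the protected half points to an RNA-dependent complex, in which case keep the inhibitor in throughout.

DEAD-box helicases can also release partners during ATP turnover, which needs magnesium. Try 1 mM EDTA with no magnesium or ATP from lysis through the washes, unless the complex needs divalent metals. Some partners instead need bound nucleotide, so compare with 3 mM MgCl2, alone and with 1 mM ATP or AMP-PNP, to see which, if any, helps DDX1.

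The construct could also be responsible. Excess DDX1 can fill the beads with bait that has no partner attached, so try a quarter to half as much plasmid. If the tag sits near the reported binding region, move it to the other end. Check too whether the original report used a stress treatment or nuclear extract, since the proteins may only associate under those conditions.

On the next run, blot the input, flow-through, first wash and eluate for both proteins, loading about 2% of the input against half the eluate. Partner in the washes above control levels suggests weak binding. Plenty in the flow-through tells you less, because often only a small fraction is bound.

If it still fails, crosslink PBS-washed cells with 1 mM DSP for 30 minutes at room temperature, quench with 20 mM Tris, and omit reducing agents until elution. A reciprocal IP of the partner is another useful fallback.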